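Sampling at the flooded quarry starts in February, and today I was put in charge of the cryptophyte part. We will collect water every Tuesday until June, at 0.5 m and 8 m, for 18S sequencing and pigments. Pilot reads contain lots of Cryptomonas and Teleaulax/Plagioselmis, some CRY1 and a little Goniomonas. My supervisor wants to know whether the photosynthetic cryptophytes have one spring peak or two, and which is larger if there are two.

Most people would start by discarding CRY1 and Goniomonas as heterotrophs and plotting the rest. But other aplastidic cells, with no visible chloroplast, appear to sit among the reads I would keep, and they can outnumber phototrophs before a bloom. They could supply a whole extra peak. I therefore need to define the peaks by counting cells with plastids.

Each Tuesday I will save Lugol-preserved water from both depths. In settling chambers I will count and measure chloroplast-bearing cryptophytes, then sum concentration times mean cell volume over taxa. That biovolume will be my main figure.

To interpret any extra read peak, I will also fix water with Lugol, formaldehyde and thiosulfate, filter it at 0.8 µm within 24 hours, and freeze the filters. Separate CARD-FISH hybridizations with CryptoB and a CRY1 probe, scored with DAPI and chloroplast autofluorescence, will let me subtract CRY1 from all aplastidic cryptophytes. The remainder estimates the heterotrophs that dropping CRY1 misses.

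The evidence for this is slim, and those counts will show whether it applies here, provided that the probes are specific and known phototrophs still glow after processing.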